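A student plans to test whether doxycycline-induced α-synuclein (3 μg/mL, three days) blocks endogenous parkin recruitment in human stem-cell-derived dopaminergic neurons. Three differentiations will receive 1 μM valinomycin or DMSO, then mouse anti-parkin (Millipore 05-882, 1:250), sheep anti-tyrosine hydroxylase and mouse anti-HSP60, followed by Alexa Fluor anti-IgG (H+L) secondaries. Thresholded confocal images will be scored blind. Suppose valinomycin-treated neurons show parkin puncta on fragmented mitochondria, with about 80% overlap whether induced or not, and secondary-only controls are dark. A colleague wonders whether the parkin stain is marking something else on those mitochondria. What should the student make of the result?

I'll start with what the microscope detects, which is the fluorescent secondary antibody. The parkin and HSP60 primaries are both mouse antibodies, and an anti-mouse IgG (H+L) secondary binds both, even if their subclasses differ. With no special blocking or direct labelling described, both anti-mouse colours will label both primaries. HSP60 is abundant and endogenous parkin is scarce, so HSP60 could easily dominate the supposed parkin channel.

What would I see if parkin never moved at all? Valinomycin would still fragment the mitochondria, turning the HSP60 pattern into puncta. These would appear in both channels and overlap strongly, with or without α-synuclein. That is just the result described. I would also expect the parkin channel to trace the mitochondrial network in DMSO cells, which the student can check. Dark secondary-only controls offer no reassurance, because they omit the primary responsible, and blind scoring cannot separate the signals.

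The parkin antibody might also bind an unrelated mitochondrial protein, but I don't need that to explain the images, and it can't be assessed until the shared detection is fixed.

I think the colleague is right, and the something else is most likely HSP60. The 80% overlap shows neither that parkin was recruited nor that α-synuclein leaves recruitment intact, since even a complete block could look like this. I would omit only the parkin primary while keeping anti-HSP60 and all secondaries, expecting the puncta to persist. Then I would repeat with rabbit anti-HSP60 and cross-adsorbed secondaries, such as donkey antibodies against mouse, rabbit and sheep. Once valinomycin gives an increase over DMSO, ideally one absent in parkin-deficient cells, the induced and uninduced neurons can be compared.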